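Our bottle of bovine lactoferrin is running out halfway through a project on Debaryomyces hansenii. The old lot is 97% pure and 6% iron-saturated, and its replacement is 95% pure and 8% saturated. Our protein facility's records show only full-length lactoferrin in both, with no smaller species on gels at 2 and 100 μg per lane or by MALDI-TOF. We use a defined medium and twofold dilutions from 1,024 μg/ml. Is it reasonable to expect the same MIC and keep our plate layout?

The usual estimate multiplies purity by the fraction of unoccupied iron sites, and its weakness is that it ignores lactoferrin fragments. That matters when a fragment-rich powder is compared with intact protein, because the powder can be around ten times as potent at similar binding capacity. Your facility has already looked with heavily loaded lanes and mass spectrometry, however, and both lots are intact. The usual estimate is therefore appropriate.

For the old lot, 0.97 × 0.94 gives 0.91. For the new one, 0.95 × 0.92 gives 0.87. The predicted MIC of the replacement is the old MIC multiplied by the ratio of those values, an increase of about 4%. A twofold dilution series cannot resolve a change that small.

So yes, expect the same MIC and keep your layout. Make the new stock to the same protein concentration, retain your medium and endpoint, and run the two lots side by side once, as you would for any reagent change. A difference of one well is within ordinary assay variation.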